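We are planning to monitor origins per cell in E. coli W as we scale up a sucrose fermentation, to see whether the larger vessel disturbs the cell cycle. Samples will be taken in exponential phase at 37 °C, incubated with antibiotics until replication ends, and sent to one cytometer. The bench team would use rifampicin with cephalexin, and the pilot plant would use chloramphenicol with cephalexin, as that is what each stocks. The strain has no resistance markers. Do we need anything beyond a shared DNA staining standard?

Yes, you need to find out whether the two treatments give the same count from the same broth. A staining standard corrects the fluorescence scale, but the drugs can leave cells with different amounts of DNA. In strains AS19 and MG1655, the chloramphenicol count can exceed the rifampicin count by around a quarter, presumably because initiation takes longer to stop. Both histograms can look excellent, so a similar gap in W would look like an effect of scale.

Reports from different labs conflict, so try it with your strain and sucrose medium. At one site, draw paired samples from three exponential cultures. Add cephalexin to all of them at 36 µg/ml, along with rifampicin at 300 µg/ml for one of each pair and chloramphenicol at 200 µg/ml for the other. Allow at least four hours at 37 °C, check for resolved peaks and an origin-to-terminus ratio near one by qPCR, and compare the means.

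Unless the pairs agree within replicate noise, write a single drug into both sites' procedures. Make it rifampicin, provided replication finishes in samples from both vessels.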